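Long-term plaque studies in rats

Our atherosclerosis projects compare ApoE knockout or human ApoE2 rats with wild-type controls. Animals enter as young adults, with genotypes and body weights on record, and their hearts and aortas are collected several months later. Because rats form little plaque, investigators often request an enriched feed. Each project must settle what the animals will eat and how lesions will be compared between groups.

1. Rule out the Paigen diet with about 21% fat, 1.25% cholesterol and 0.5% cholic acid for both mutants. It can kill all knockouts within two weeks, apparently through pulmonary edema, and ApoE2 rats about as quickly, with fat emboli. Poor lipoprotein clearance probably overloads them. Wild-type rats tolerate it for months, so healthy controls offer no assurance.

2. Ask whether chow will do. Knockouts on chow already have high cholesterol and develop mild root lesions by six months of age, although the opened aorta looks clear.

3. If you need more disease, pilot a 15% fat Paigen diet or a cholate-free Western diet in a few knockouts for at least four weeks. Include ApoE2 rats if you will use them, and hold everyone else on chow. No safe fat level is known, and gradual introduction may not protect them.

4. Observe breathing and activity at least twice daily from day one, because death can come without warning from weight or liver tests. Euthanize animals with labored breathing.

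5. Measure lipids at baseline, around day five and weekly. Withdraw the feed if they keep climbing steeply, which suggests overload. Stay watchful after a successful pilot, since later deaths remain possible.

6. Promptly necropsy casualties, examining lungs, right ventricle, aorta and kidneys. Use Oil Red O on frozen sections, as paraffin processing removes fat. Edema or emboli disqualify the diet.

7. Retain chow groups of every genotype in the main study. Chow-fed knockouts show whether the diet adds disease.

8. Make the aortic root the primary endpoint, since lesions appear there early. Cut ten sections about 180 µm apart through the valve, and average 100 × stained plaque area / root area for each rat.

The mortality evidence is narrow, resting on male Sprague Dawley rats, and other laboratories report mixed outcomes. Use the pilot to check your own line and sex.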